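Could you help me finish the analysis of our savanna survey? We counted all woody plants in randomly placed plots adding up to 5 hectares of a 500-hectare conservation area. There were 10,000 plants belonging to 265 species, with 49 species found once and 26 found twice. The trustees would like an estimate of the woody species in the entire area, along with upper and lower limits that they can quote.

Your limits must reflect that 99% of the land went unsurveyed. Fisher's classical variance plateaus at α ln 2 however little you covered, and would offer the trustees only about ±12 species. Here is what I would do instead.

1. Confirm a logseries fit with a chi-squared test. Having about twice as many singletons as doubletons is encouraging.

2. With s = 265 and n = 10,000, solve s = α ln(1 + n/α), giving α ≈ 50. For a = 5 and A = 500, ω = aα/n = 0.025, so S = α ln(1 + A/ω) ≈ 495.

3. Build the variance from those observations. Take U = S − s, x = a/(a + ω) and X = A/(A + ω). Then Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x), about 475. The standard error is 22, nearly four times Fisher's.

4. Simulate and refit surveys to confirm roughly 95% coverage.

Quote 495 ± 43, and tell the trustees that this assumes a logseries across the whole area and omits clumping. Field validation reaches only to a doubling of the sampled area.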